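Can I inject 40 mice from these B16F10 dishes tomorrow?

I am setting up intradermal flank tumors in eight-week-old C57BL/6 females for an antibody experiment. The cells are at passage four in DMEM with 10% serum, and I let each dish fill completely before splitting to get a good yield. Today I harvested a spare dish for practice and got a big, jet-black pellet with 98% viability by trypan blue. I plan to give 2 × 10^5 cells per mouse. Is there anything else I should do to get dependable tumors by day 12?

I would postpone and thaw a new vial. Black looks right for a melanoma, but B16F10 cells that pellet gray to white make better tumors. At 80–100% confluence, the cells darken and become dendritic, probably because they are shifting toward a differentiated, slower-growing state. They still exclude trypan blue, so your 98% cannot clear them. You would risk small or missing tumors.

The first three steps below matter most.

1. Grow the new thaw in your usual medium, make the first split at 50–60% confluence, and passage three to five times before use.
2. Stay below 80% confluence at every passage. That limit is about 6 × 10^6 cells per 10 cm dish, and seeding 1.5 × 10^6 can get you there within a day. Measure your growth rate, and add dishes to raise the yield.
3. Look at the pellet whenever you spin. Continue if it is gray to white, and start over if it is black. Dark medium and branching cells are also warnings.
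4. Require at least 95% viability, hold the suspension on ice, and inject within an hour.
5. Use mice aged seven to nine weeks. Leave out any with gray or black shaved skin, because growing hair thickens the skin and encourages leakage.
6. Inject 2 × 10^5 viable cells, then tug the skin. A bleb that does not move with it is too deep.
7. Measure on day 4, when most tumors should be 2–4 mm across and over 90% of mice should have one above 2 mm. If you fall short, review pellet color, density, counts, viability, and depth.
8. Decide now to exclude tumors under 2 mm before assigning treatments, since they are unlikely to pass 5 mm by day 12. Size your groups for a spread of roughly 5–15 mm on that day.

The color evidence comes from one laboratory and does not show that melanin is the cause. If you change medium or subline, compare pellets with a sparse culture and check color against your own tumor sizes.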